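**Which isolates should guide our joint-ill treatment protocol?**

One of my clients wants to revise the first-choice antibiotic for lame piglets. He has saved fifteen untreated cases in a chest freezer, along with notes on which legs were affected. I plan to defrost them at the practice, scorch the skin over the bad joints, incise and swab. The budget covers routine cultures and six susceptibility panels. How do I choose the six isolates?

**Best answer**

People usually test the commonest isolates, but scorching thawed skin leaves enough bacteria that you might choose an antibiotic for contaminants.

Wipe cleaned skin with 70% alcohol first. Once it is dry and the supplies are safely away, flame for 2–4 seconds. This may roughly halve mixed growth, though evidence is limited, so count your own mixed plates. Because contamination persists, start each piglet with a normal-looking opposite joint. Spend your panels on recognized pathogens growing purely and at least moderately from lesions, favoring those uncommon in the controls.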